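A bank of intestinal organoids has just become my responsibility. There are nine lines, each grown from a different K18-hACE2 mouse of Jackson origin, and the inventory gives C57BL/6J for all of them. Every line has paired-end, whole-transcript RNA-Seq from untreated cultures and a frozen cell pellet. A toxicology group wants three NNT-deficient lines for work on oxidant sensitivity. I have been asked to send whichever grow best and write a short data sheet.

Growth can only be my second criterion, because I do not yet know that any line is deficient. The donors descend from C57BL/6J × SJL/J founders, and intact Nnt can be present in this stock whatever the inventory says. I might find it in none, some or all nine, so each line needs its own answer before it ships.

The existing reads should provide one. Looking up Nnt in the expression table would mislead me, since the deletion allele is transcribed and the usual mapping reference comes from C57BL/6J.

1. From a full-length Nnt transcript, I will extract retained exon 2 and deleted exon 9, checking the latter against the deletion boundaries because annotations number exons differently.
2. I will search each line's raw files with BBDuk for exact 31-base matches to each exon. A pair scores once whether one mate matches or both.
3. Good support for both exons will mark an intact allele. Abundant exon 2 alone will provisionally mark homozygous deletion. Lines with few reads for both will stay unassigned.
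4. Before believing an absence, I will calculate 0.5 × the line's exon 2 count × the exon 9 to exon 2 ratio in carriers prepared the same way. The half covers heterozygotes, and I need a result comfortably above five. Without suitable carriers for the ratio, I will rely on PCR.
5. I will use pellet DNA and a PCR distinguishing both alleles to settle doubtful calls and zygosity.

Only then will I pick the best growers among the deletion homozygotes. If fewer than three qualify, I will say so.

The data sheet will list genotype apart from donor source and breeding history, with full-length NNT expected only in carriers. It will not claim that the deletion proves a pure background. If the toxicologists also take carriers, they should tabulate genotype against treatment, adjust for it where it varies independently and report confounding elsewhere. Differences between donors' lines would not by themselves show that Nnt is responsible.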